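Can an inhibitor work and appear to do nothing? On endothelial cells grown in serum, two proteases trim the surface protein annexin A2 to almost the same size. Inhibit either, and a blot still shows a clipped band. Any endpoint reachable in two ways can hide a successful block.

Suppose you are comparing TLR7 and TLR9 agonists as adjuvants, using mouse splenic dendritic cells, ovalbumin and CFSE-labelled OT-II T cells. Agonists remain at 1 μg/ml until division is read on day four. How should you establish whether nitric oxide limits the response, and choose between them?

Division reports arrest without identifying its source, so a second suppressor could cover for the one you remove. With GM-CSF marrow dendritic cells, nitric oxide and prostaglandin E2 overlap like the two proteases, and blocking nitric oxide alone makes it look irrelevant. Splenic cells need checking. Unlike protecting a protein, however, full blockade may erase something you need: limited evidence links weaker suppression to better expansion in mice.

1. From setup, give each condition solvent, 40 μM L-NMMA against nitric oxide synthase, 10 μM indomethacin against cyclooxygenase, or both.
2. Normalise to antigen alone within each arm. Strong rescue only with both indicates overlap.
3. Measure nitrite and prostaglandin E2 in uninhibited wells.
4. Provisionally favour lower levels and milder suppression, then confirm in mice around day eleven.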